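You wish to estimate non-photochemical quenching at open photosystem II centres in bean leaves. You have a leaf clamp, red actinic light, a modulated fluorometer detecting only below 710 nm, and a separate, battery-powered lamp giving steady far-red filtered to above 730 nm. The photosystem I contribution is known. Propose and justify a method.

Model answer: Comparing Fo with Fo′ means measuring a small difference with an additional source lit for one reading. That is risky if lighting it changes the instrument's response. Far-red built into a fluorometer can raise the measuring-light intensity, exaggerating Fo′ and so hiding quenching.

This requires a link between the source and the fluorometer. Here the lamp shares neither power nor circuitry with it, and its light falls outside the detection band. The ordinary comparison is therefore valid without a far-red correction.

Record dark-adapted Fo and Fm, and induce quenching with red light. Switch that off and read Fo′ during about ten seconds of far-red. Subtract the photosystem I contribution from each reading, and calculate (Fo/Fo′ − 1) × Fm/Fo.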